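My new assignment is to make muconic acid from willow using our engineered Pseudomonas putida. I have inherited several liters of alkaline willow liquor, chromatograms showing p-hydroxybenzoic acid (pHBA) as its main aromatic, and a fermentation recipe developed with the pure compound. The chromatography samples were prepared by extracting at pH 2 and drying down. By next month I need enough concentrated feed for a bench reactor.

I should extract at pH 5.5, back-extract into plain water, and accept the feed on its ammonium-to-pHBA ratio. Scaling up the analytical preparation would probably collect other acids too, each needing base. Such an oil can take about four ammonium ions per pHBA, causing more inhibition than its extra aromatics are worth.

First I'll set the liquor to pH 5.5 and shake it twice with an equal volume of ethyl acetate. Stronger acids presumably stay in the liquor. This pH is above pHBA's pKa, so I'll check recovery on a small sample, with and without prior heating at pH 2 and 121 °C for one hour.

For each 1.6 L of extract, I'll use about twenty 200 mL portions of water, topping up the ethyl acetate to keep at least 500 mL. The color should remain in the solvent, and assays of successive portions will tell me when to stop. I'll rotary-evaporate the pooled water to about 75 mM pHBA and neutralize with ammonium hydroxide. Sodium is harder on Novosphingobium, though I must check that for Pseudomonas.

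Then comes the deciding measurement, R = ammonium molarity ÷ pHBA molarity. Pure pHBA gives 1, and anything well above that needs repurifying or diluting. Final ammonium will be R × pHBA concentration plus the net amount from pH control, which I'll measure.

Novosphingobium begins to struggle near 100 mM ammonium. I'll find our strain's limit by adding graded ammonium salt to cultures on pure pHBA. If it allows, I'll start with about 45 mM total pHBA and 50 mM glucose, dosing to keep reactor pHBA under 20 mM. I'll compare muconate formed with pHBA supplied and treat accumulating pHBA or protocatechuate as a warning.

The evidence behind this workup is thin, and biomass feeds above about 50 mM are unproven. If an ammonium-matched pure control outperforms my feed, I'll suspect organic inhibitors too.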